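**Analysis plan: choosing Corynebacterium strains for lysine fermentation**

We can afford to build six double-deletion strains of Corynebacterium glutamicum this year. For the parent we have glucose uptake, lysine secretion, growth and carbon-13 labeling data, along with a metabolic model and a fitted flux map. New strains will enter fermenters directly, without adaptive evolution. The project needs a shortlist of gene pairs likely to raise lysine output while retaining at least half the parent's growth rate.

**Rationale.** The shortlist depends on predicting each mutant's steady state nearest the parent. We will define nearness through metabolite turnover, using Minimization of Metabolites Balance (MiMBl). Linear and quadratic MOMA sum flux differences, and multiplying a reaction's coefficients by θ divides its flux by θ without altering the chemistry. Notation would therefore influence which detours look cheap, and we might build a dead strain or discard a good one. In turnover, θ cancels.

**Calculation.** Reversible reactions will be separated into nonnegative forward and backward parts in the matrix S and parental fluxes w. Each internal metabolite, including ATP and NADPH, receives a total production tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.

For each gene pair, we will close the disabled reactions and minimize Σₘ(pₘ + nₘ), where pₘ and nₘ are nonnegative and tₘ(v) − pₘ + nₘ = tₘ(w), under Sv = 0 and the flux bounds. With that optimum fixed, we will minimize Σ|vᵢ − wᵢ|/|wᵢ|, omitting reactions unused by the parent. This tie-break matters because we need an individual flux, lysine export, as well as biomass flux.

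**Verification.** Before ranking, we will complete four checks.

- We will rescale several reactions, adjust their bounds and reference fluxes inversely, and require identical growth and distance.
- We will inspect for simultaneous opposing fluxes that inflate turnover, adding binary direction variables where necessary.
- We will find the lowest and highest growth and lysine export at the optimal distance.
- We will rerun with alternative parental maps that match the exchange and labeling data equally well.

**Decision.** Pairs that clear the growth threshold under every reference will be ranked by their lowest predicted lysine export. The method's accuracy has only limited support, from yeast gene interactions, so we will ferment the top two strains and compare them with the predictions before building the other four.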